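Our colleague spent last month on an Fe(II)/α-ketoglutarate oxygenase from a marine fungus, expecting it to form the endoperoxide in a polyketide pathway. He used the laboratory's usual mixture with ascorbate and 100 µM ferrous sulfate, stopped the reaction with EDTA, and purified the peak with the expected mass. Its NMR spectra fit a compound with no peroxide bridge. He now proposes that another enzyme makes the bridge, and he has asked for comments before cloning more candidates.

The structure may be correct without being the enzyme's product. His mixture held much more Fe(II) than the protein could bind, with ascorbate to keep it reduced. Such iron can split an endoperoxide and leave an isomer of identical mass. EDTA at the end comes too late, and a shorter incubation is an untested fix. He should repeat the work without the iron supplement before cloning anything.

He needs protein prepared without chelators, since copurified metal will have to drive the reaction. The main assay should contain 50 mM Tris-HCl at pH 7.5, 250 µM substrate, 2.5 mM α-ketoglutarate, 4 mM ascorbate and roughly 10 µM enzyme. It should run for 2.5 hours at 30 °C, with aliquots withdrawn along the way.

Three reactions belong beside it: one with 100 µM FeSO₄, one with 1 mM EDTA and one lacking α-ketoglutarate. The last two probe cofactor dependence. Bound iron can sustain activity without a supplement, sometimes even in EDTA, so neither outcome would show metal independence.

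After quenching without acid, he should overlay chromatograms for each plausible mass, including gains of 31.990 and 47.985 Da. If his earlier compound replaces an equal-mass peak only when iron is added, it is a suspected artifact. An extract from a mutant blocked at the following step, if available, would help identify the real intermediate.

He should then scale up whichever condition preserves that intermediate and repeat the NMR. Blaming free iron fits peroxide chemistry but has little direct support, so he should see whether Fe(II) and ascorbate isomerize a sample without enzyme. Pd/C hydrogenolysis should add 2.016 Da to a peroxide, though rearranged diols or unusable mixtures are possible.

If activity requires added iron, he can preload and desalt the protein or titrate to about one equivalent, guided by product identity. If iron makes no difference to the products, his supplement was acceptable.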